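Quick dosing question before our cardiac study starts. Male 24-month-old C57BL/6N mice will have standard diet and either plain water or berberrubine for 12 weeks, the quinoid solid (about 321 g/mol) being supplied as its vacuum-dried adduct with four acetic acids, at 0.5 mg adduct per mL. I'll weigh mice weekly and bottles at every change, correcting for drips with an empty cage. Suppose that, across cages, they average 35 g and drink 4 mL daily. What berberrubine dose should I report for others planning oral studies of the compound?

When the adduct dissolves, it separates into berberrubine and acetic acid or acetate, so only part of what you weigh is drug. Anyone using the quinoid solid or a different salt will need the dose as berberrubine equivalents.

Four acetic acids at about 60 g/mol add 240 to the parent's 321, giving about 561 g/mol. Berberrubine is therefore 321/561, or 57%, of the mass, and your 0.5 mg/mL solution contains about 0.286 mg/mL of it.

A mouse drinking 4 mL takes in 2 mg of adduct daily, which contains 1.14 mg of berberrubine. Dividing by 0.035 kg gives about 57 mg/kg of adduct, or 33 mg/kg of berberrubine.

Does the accompanying acid matter, given that the controls get plain water? It comes to about 0.21 mg/mL, or 0.02%, and under 1 mg per mouse daily. That is small beside the acetate a mouse's own gut bacteria produce from standard chow, and it arrives in sips that are readily metabolised. I wouldn't expect it to affect the cardiac comparison, so plain water is a reasonable control.

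Your bottle weights and drip correction will give you the actual intake. For the final figure, calculate the dose for each cage and interval using the current body weights and number of mice, then give the mean and spread across cages, since that is the level at which you measure drinking.

With the averages you propose, **report about 33 mg/kg/day of berberrubine**, or roughly 100 µmol/kg/day. The methods could read: "Berberrubine was given for 12 weeks in drinking water as its 1:4 acetic acid adduct (0.5 mg/mL), providing an estimated 33 mg/kg/day of berberrubine (57 mg/kg/day of adduct), based on drip-corrected water intake and body weight."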